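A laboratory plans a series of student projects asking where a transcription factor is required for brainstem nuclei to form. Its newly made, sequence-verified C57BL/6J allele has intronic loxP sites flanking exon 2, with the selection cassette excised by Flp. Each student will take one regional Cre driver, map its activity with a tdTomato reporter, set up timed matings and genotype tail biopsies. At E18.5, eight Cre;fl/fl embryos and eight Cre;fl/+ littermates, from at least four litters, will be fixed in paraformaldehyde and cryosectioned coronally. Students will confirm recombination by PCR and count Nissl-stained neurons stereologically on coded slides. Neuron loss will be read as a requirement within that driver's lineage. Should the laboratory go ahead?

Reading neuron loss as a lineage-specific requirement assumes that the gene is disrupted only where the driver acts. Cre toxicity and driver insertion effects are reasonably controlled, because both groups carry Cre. The groups also differ outside the lineage, however, since only the controls have an unmodified copy of the gene. Could two floxed copies cause neuron loss by themselves? Intronic insertions can disturb regulation or RNA processing even after cassette removal, and a correct sequence does not establish normal protein production. If this untested allele is impaired, Cre;fl/fl embryos would be deficient everywhere, and any driver could appear to reveal a local requirement. Reporter mapping and PCR would show that Cre acted, without showing that it caused the loss.

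Because every project shares this risk, the laboratory should first compare Cre-negative fl/fl embryos with wild-type littermates from heterozygote intercrosses at E18.5, scoring brainstem neuron counts, the factor's protein and whether homozygotes reach the expected quarter. Normal results would clear the projects to proceed. Otherwise, only loss beyond that in Cre-negative homozygotes could be assigned to a lineage.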